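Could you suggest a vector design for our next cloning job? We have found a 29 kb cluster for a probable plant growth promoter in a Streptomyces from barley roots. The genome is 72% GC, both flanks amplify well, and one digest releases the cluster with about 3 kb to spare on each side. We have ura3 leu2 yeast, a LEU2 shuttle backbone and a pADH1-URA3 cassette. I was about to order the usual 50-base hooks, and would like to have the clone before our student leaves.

Use 1 kb boundary arms, in genomic order and orientation, with your entire cassette between them. Short hooks sometimes capture nothing, and their usual position between pADH1 and URA3 holds just 130 bp or so. Leave only a short linker there, containing a unique site, and linearize at it. The recessed arms still recombine.

Transform spheroplasts with vector and digest, then plate without leucine on 1 mg/ml 5-FOA. Resealed vectors regain URA3 expression and kill their hosts, while true captures lose the cassette. The track record is short, so check candidates by PCR and restriction mapping.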